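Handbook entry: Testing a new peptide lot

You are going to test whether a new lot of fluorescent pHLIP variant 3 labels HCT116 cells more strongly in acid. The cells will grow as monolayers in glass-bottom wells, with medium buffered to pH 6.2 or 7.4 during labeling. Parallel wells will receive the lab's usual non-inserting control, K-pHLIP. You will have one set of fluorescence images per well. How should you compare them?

Position matters when intact, large HCT116 spheroids are labeled, since they develop a nonspecific rim as well as a bright, pHLIP-specific core. These cells are a monolayer. Depth does not affect their access to peptide, so the ordinary comparison of wells is correct.

1. Give both peptides the same concentration and incubation time at each pH, so that dosing cannot explain a difference.
2. Wash all wells alike, keeping each at its assigned pH, to remove free peptide consistently.
3. Hold gain and exposure constant for each dye, so that its readings can be compared across wells.
4. Subtract background and average the fluorescence per cell in each well. Cells throughout the field can be included because they all contact the medium.
5. Compare the change between pH 7.4 and pH 6.2 for pHLIP directly with that for K-pHLIP, which represents labeling without insertion.
6. Record the lot as acid-responsive if its signal rises in the acidic medium beyond any rise in the control.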